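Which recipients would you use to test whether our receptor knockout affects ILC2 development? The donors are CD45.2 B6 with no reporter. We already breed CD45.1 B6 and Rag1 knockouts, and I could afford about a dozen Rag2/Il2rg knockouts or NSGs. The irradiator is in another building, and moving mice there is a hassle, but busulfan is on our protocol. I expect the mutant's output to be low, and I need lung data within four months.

I'd buy the dozen Rag2/Il2rg knockouts, on a B6 background. They lack mature ILC2s, but their lungs can retain a few Lin- CD127+ cells, some GATA3-high. These are usually CD45.2 like your donors and could pass for low mutant output, so require ST2 and CD25, which they lack. CD45.1 and Rag1 knockout hosts retain resident lung ILC2s after conditioning, while NSGs add an MHC mismatch and greater sensitivity to DNA damage.

Use busulfan and skip the irradiator. A reasonable starting point, if your protocol covers it, is 20 to 25 mg/kg intraperitoneally, followed 24 to 48 hours later by 5 million T-depleted marrow cells intravenously. Give five mice mutant marrow and four littermate control marrow, ideally from at least three donors per genotype. Host background isn't seen everywhere, so give three busulfan alone and check that their final gate is essentially empty.

Check blood reconstitution at four to six weeks and harvest at eight to ten, which leaves time for shipping if you order now. Count ILC2s per lung with beads, and examine marrow ILC2 progenitors to help separate defective development from poor lung accumulation. Splenic B and NK counts will help flag poor engraftment. If you find only cells lacking ST2 or CD25, sort and genotype them to distinguish host cells from arrested or altered mutant cells.

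If you find a deficit, test whether it is cell intrinsic with 50:50 mutant and CD45.1 marrow, alongside a wild-type mix. Your own CD45.1 mice can host that with stronger conditioning, but competition could push weak mutant output below detection, so I'd do it second.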